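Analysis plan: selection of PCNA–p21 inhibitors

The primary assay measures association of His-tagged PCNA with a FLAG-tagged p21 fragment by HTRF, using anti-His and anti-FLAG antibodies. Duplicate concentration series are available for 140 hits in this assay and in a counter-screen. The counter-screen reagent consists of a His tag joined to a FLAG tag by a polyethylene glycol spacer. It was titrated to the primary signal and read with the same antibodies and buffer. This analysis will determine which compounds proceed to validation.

Counter-screen activity will be grounds for exclusion. Such a rule can discard true binders when the control incorporates a screening partner or a close relative. This reagent comprises only tags and a spacer, so that concern does not arise and no additional control is required.

Each well will be expressed as R = 10,000 × emission at 665 nm / emission at 620 nm. Percent inhibition will equal 100 × (Rvehicle − Rcompound) / (Rvehicle − Rbackground). Concentration curves will be fitted separately for each assay, and donor emission will be reviewed for quenching or fluorescence.

Compounds inhibiting the counter-screen at concentrations comparable to those active in the primary assay will be classified as detection artefacts and removed. Hits with flat counter-screen curves and no optical interference will advance without an assigned binding site.

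Advancing compounds will be tested for direct PCNA binding by SPR. Disruption of the endogenous complex will then be assessed by co-immunoprecipitation, normalised to bait recovery, before PCNA function is examined in cells.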